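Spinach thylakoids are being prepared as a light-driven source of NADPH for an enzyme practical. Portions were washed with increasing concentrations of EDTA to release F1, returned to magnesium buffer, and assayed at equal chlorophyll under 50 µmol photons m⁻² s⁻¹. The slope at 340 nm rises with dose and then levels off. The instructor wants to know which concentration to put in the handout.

Most people would take the lowest dose on the plateau, and here that is right. Rate depends on light captured and on relief from proton backpressure. In cyanobacteria, EDTA removes phycobilisome antennae along with F1, so in dim light these factors move oppositely, and the antennae must be restored before comparing doses. Spinach has no phycobilisomes. Its chlorophyll antennae stay embedded in the membrane, so capture holds steady and the curve follows uncoupling. Choose the lowest dose giving the full rate, and confirm it against untreated membranes with a chemical uncoupler.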